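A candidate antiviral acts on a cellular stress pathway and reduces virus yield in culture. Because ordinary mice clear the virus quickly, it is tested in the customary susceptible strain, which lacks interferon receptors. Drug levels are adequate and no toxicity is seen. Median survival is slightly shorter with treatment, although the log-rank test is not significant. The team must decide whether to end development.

**Question 1. Does this outcome show that the candidate is useless or harmful?**

It shows neither. A host-directed drug may require interferon signaling even if its recognized mechanism suggests no connection. In animals without the receptors, a real effect could vanish entirely. A small, nonsignificant survival difference does not establish harm, although demonstrated toxicity or significantly worse disease would count against the drug. The missing pathway would matter less for a direct-acting antiviral.

**Question 2. Which experiment should precede the decision, and how is it read?**

Compare the drug in primary cells from the deficient strain and from wild-type mice, ideally before any animal dosing.

First, infect bone marrow-derived macrophages of both genotypes under identical conditions, using vehicle and nontoxic drug concentrations. Measure viral RNA and infectious titer.

Second, obtain log10(vehicle titer / treated titer) for each genotype, so that unequal baseline replication is not mistaken for a drug effect. Test the genotype-by-treatment interaction, and check that wild-type replication leaves room to detect inhibition.

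Third, read the pattern. Activity in wild-type cells alone puts the decision on hold. Activity in both strengthens the negative verdict, given adequate exposure. Activity in neither suggests that the original effect belongs to particular cell types.

**Question 3. If only wild-type cells respond, what remains to be done?**

Fourth, establish the cause through receptor blockade or knockouts on a matched background, since strains can differ in many genes. The evidence behind this approach is narrow, so dependence cannot be assumed.

Fifth, look for efficacy where interferon signaling is intact, such as in primary human cells. Protection against another virus in normal mice would show that the regimen works in vivo, without proving efficacy against this one.

Sixth, try reversing the mechanism, for instance with 4-phenylbutyrate for endoplasmic reticulum stress. Include a group receiving that agent alone, because it could itself protect and conceal reversal.

Meanwhile, report the candidate as unresolved in vivo. That status supports more testing but does not support advancement.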